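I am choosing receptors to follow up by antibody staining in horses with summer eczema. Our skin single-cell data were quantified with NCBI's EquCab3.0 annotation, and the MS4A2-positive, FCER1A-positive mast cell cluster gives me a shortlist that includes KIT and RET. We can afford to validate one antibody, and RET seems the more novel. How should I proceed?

Check which protein your reference's "RET" encodes before ordering anything. Mast cell tryptase appears to carry that symbol in EquCab3.0, so trusting the name could send you after the wrong protein. Extract the translation and align it with human tryptases. About 275 residues, high homology and a conserved catalytic histidine, aspartate and serine indicate tryptase, while genuine RET is around 1,100 residues long. Releases vary, so use the files behind your matrix. If it matches, record it as "tryptase (annotated as RET)" and strike it from the receptor shortlist.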